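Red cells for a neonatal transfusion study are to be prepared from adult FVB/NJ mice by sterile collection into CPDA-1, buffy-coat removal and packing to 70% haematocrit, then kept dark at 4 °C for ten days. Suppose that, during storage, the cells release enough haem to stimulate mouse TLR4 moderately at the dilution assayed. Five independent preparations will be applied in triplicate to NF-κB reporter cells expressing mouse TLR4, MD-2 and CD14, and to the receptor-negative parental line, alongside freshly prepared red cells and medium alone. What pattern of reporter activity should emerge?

Your comparison rests on two differences, stored against fresh cells and receptor-bearing against parental cells. Given that the released haem is enough to stimulate mouse TLR4 at this dilution, and that your line supplies MD-2 and CD14, the question is whether anything else travels with storage strongly enough to change the pattern.

One candidate is free haemoglobin, which absorbs light and could either add to a colour readout or dim a luminescent one. The parental wells receive the same material, so they would reveal added colour, but subtracting them wouldn't correct proportional quenching. To erase a moderate induction, however, the stored sample would have to swallow roughly half or more of the signal relative to the fresh one. With matched red cell doses, total haemoglobin is nearly the same, and only a small fraction should have escaped by ten days. Washing before a luciferase assay, or reading a secreted reporter in cleared medium above 600 nm, should leave little interference.

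Another is endotoxin, which the parental line can't distinguish from haem because both signals need the receptor. Any contribution from shared reagents would also appear with the fresh cells, so a false storage effect would need contamination arising during storage. That is unlikely to recur across five independent sterile preparations kept at 4 °C. Haem could also affect NF-κB through oxidative stress, but at a moderately stimulating dose I would expect this to be minor, and it would show in the parental line.

You should therefore see a moderate, reproducible rise in reporter activity when stored cells are applied to the TLR4/MD-2/CD14 line, with its size varying somewhat among the five preparations. Fresh cells on that line should sit at or just above medium alone, and the parental line should stay near its own baseline with all three treatments.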